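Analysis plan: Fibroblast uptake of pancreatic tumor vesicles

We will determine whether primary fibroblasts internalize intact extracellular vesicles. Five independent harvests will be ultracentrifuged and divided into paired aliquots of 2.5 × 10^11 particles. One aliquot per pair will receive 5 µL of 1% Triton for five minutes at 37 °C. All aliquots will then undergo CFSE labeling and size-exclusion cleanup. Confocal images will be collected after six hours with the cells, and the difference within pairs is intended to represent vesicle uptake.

The detergent is applied to a crude pellet before an amine-reactive dye, so any large protein-bearing object left afterward can be labeled and collected. That includes unlysed vesicles, co-pelleted aggregates, and aggregated lysis products. The treated arm may therefore be about as bright as its partner and will not be subtracted as background.

Verification will take priority over image analysis. Paired eluates will undergo particle counting, fluorescence measurement, and electron microscopy. We will interpret persistent bilayers as incomplete lysis. Fluorescent particles without bilayers will raise suspicion of aggregates and prompt density-gradient purification.

Lysis conditions will be piloted beforehand. Taking 10^16 detergent molecules per microliter and 10^5 lipids per vesicle, the planned ratio is (5 × 10^16) / (2.5 × 10^11 × 10^5), or two. Because this may be insufficient, the pilot will extend both volume and duration.

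Each run will include buffer for autofluorescence, dye alone for carryover, and identically handled unconditioned medium for serum particles. Low readings will not be taken to exclude tumor-derived aggregates.

Wells will receive matched eluate volumes from matched inputs, without adjustment for recovered particle number. A dilution series must demonstrate that a major loss is detectable.

The endpoint will be fluorescent area above a blank-derived threshold, after removal of large autofluorescent debris. For each harvest, residual signal will equal 100 × (treated − dye-only) / (untreated − dye-only). We will present the mean and its confidence interval across harvests, and will not equate nonsignificance with no reduction.

A low residual will support detergent sensitivity. A high residual will leave the involvement of intact vesicles unresolved, and conclusions will refer to cell-associated CFSE-labeled material. Prior evidence for persistent signal is sparse and may not apply to our source. These safeguards rest on reasoning, so their success will be judged from the eluate measurements.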